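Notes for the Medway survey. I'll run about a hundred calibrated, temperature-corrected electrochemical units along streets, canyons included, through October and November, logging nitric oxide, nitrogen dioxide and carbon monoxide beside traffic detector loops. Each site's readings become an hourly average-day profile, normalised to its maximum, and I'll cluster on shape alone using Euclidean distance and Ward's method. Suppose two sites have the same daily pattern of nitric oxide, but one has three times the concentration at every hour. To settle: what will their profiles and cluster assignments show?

The two sites will have identical normalised nitric oxide profiles and will fall in the same cluster when I cluster on that pollutant. The threefold difference in concentration will disappear.

Multiplying every hourly value by three also multiplies the daily maximum by three, so the factor cancels on division. If one site reads 20 ppb at midday and peaks at 40, and the other reads 60 and peaks at 120, both become 0.5 at midday and 1 at the peak. The same holds for all 24 hours, so the Euclidean distance between them is zero. Ward's method makes whichever merger adds least to the within-cluster sum of squares, and this one adds nothing. The pair will join at the very bottom of the dendrogram and stay together wherever I cut it. With real sensor noise they would be close neighbours, joining slightly above zero.

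Does leaving out wind matter here? A daily wind cycle could shift or flatten the peaks, which would bear on what I say caused a given shape. To separate these two sites, though, it would have to give them different shapes, and their measured patterns are the same, with any wind effect already included. If shelter in a canyon keeps one site three times higher all day, that factor cancels just as three times the traffic would. Wind therefore cannot change this assignment.

Sharing a cluster will mean that the sites share the timing and relative size of their nitric oxide rises and falls, although exposure at one is three times that at the other. I'll list each site's mean and peak concentration beside its cluster label so that the difference stays visible. Their nitrogen dioxide and carbon monoxide assignments will depend on those gases' own profiles. For nitric oxide, the plot will show two curves lying on top of each other under one cluster label.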